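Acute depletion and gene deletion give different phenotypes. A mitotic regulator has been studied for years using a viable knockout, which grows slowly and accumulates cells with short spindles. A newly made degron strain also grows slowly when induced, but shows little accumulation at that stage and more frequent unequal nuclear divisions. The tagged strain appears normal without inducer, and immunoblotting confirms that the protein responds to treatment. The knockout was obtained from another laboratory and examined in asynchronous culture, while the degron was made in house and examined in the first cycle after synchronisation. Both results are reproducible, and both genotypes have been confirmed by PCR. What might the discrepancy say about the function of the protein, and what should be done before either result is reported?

My best bet is that the protein directly supports accurate nuclear division, perhaps through spindle or kinetochore function or anaphase timing, and that the short spindles reflect a checkpoint delay or a second function revealed by prolonged or complete loss. However, the experiments differ in too many ways to conclude that yet. I would work through these explanations in order.

1. The assays may not be comparable. Asynchronous cultures accumulate delayed cells and damage from earlier divisions, which a first cycle misses. Synchronise knockout, degron and parental strains together, and film spindle and nuclear markers in about 100 cells each across three experiments. Also follow the degron for 6, 12 and 24 hours, keeping cultures in log phase. Short spindles that appear only later suggest a secondary effect.

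2. The knockout may have adapted or differ in background. PCR of the locus reveals neither suppressors nor aneuploidy. Delete one copy in a diploid of your background, dissect tetrads and examine fresh spore colonies, freezing them promptly. If they resemble the degron, sequence the old knockout and check chromosome copy number.

3. Depletion may be incomplete or late. Residual protein could support spindle assembly but not accurate segregation. Quantify it against a dilution series as cells enter mitosis, and induce 30 to 60 minutes before release. If adding transcriptional repression reproduces the knockout phenotype, the difference is dosage. That could mean the protein both activates and restrains its target. Budding yeast securin does this to separase, so deletion delays anaphase while partial depletion can advance it, probably because the remainder can activate separase but not restrain it. If your protein has a known target, add an extra wild-type copy of that gene. Worse growth than with empty vector, only on induction, suggests excess target activity.

4. The treatment may contribute. Run an untagged strain with the same degradation machinery through synchronisation and induction.

Start the diploid now and do the matched time course while it sporulates. Before reporting, rescue both phenotypes with a single wild-type copy. Then test whether the short spindle accumulation needs MAD2, or RAD9 if it persists. More unequal divisions when the delay is removed would suggest that the checkpoint protects the knockout from the same underlying defect.

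If the difference survives these checks, report both results as acute depletion and chronic loss phenotypes, stating the backgrounds and extent of depletion.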